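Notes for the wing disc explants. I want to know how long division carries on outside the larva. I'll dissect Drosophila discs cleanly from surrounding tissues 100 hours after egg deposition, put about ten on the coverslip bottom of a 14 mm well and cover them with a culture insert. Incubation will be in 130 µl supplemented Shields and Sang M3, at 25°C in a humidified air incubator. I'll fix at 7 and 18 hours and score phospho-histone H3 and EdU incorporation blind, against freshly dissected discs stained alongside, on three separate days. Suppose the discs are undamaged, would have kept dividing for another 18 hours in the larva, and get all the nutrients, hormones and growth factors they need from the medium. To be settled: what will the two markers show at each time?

A short EdU pulse before fixation marks cells in S phase, and phospho-histone H3 marks cells in mitosis. Both are snapshots, so they stay positive only while cells keep cycling.

The medium covers nutrients and signals, but oxygen has to diffuse in from the air. Could the supply be wrong enough to stop division? Spread over a 14 mm well, 130 µl is a little under 1 mm deep. Diffusion through that layer can deliver roughly 100 pmol of oxygen per second, whereas ten discs, totalling a few hundred thousand small cells, should use at most a few pmol per second. Each disc is only tens of micrometres thick and the insert is porous, so severe hypoxia is unlikely. Excess oxygen is no more convincing. Larval tissues are supplied by air-filled tracheae, and Drosophila cells routinely proliferate in air at 25°C. Neither direction gives me reason to expect arrest.

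On these assumptions, both markers should persist at both times. At 7 hours, I expect widespread EdU-positive nuclei and fewer, scattered mitotic cells, much as in fresh discs. At 18 hours, both should still be clearly present, perhaps somewhat reduced, since division naturally slows towards the end of the third instar. That would mean division carries on for at least 18 hours outside the larva, with its endpoint lying beyond my last sample.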